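A normal-sized PCR band can come from a fruit fly line that makes no detectable protein from the gene under study. After a mobile DNA element is excised, a small, distant lesion may be responsible. Screening only for altered bands discards this useful mutant.

Immunologists meet a similar loss when they identify Thetis cells by the regulatory protein RORγt. One subset expresses it so weakly that many real members in young mice fall outside the counting gate.

Each screen demands something that one class of true cases cannot supply.

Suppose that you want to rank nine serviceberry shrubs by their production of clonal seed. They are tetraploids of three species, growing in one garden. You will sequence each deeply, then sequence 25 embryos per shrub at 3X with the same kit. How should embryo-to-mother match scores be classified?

A single pass mark would make a comparable demand of every family.

| Screen | Requirement | True case at risk | Wrong call |
|---|---|---|---|
| Flies | Altered band | Mutant with normal band | Normal line |
| Immune cells | RORγt signal | Weak expresser | Other cell type |
| Seeds | High match | Clone of a noisy genotype | Outcrossed |

A highly clonal shrub could thus finish last. The cases share only their logic, but apple supplies a closer warning: some genotypes mismatch their own DNA enough to mimic outcrossing, despite matched ploidy, depth and kit. The cause is unknown, and serviceberry needs checking.

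Run one to three independent libraries of every mother at 3X beside her embryos. Plot homozygous and heterozygous matches by mother. Share fifth-percentile cutoffs only among mothers whose replicates agree, model low groups separately, and leave any wholly failing family unranked until its maternal replicates are available.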